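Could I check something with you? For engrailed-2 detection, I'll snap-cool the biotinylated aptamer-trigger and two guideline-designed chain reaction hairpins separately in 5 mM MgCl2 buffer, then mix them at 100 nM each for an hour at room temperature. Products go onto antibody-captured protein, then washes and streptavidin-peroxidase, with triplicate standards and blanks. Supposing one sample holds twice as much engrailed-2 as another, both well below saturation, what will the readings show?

The signal depends on how much biotin remains in the well after washing. Because the DNA products are assembled beforehand, every well receives the same mixture, and each captured engrailed-2 molecule has the same chance of retaining an aptamer and its label. Below saturation, retained peroxidase should therefore scale with protein.

One possible complication is that the hairpins open each other without a trigger, consuming reagent and making chains with no aptamer. Separate snap-cooling and properly designed stems should keep this leak small over an hour, particularly with an equimolar trigger competing for the hairpins. Such chains would also wash away. Even substantial leakage would mainly alter the gain or background equally across wells, leaving the corrected ratio intact.

The amount of amplification is another consideration. Equal concentrations supply only about one of each hairpin per trigger, so the average product will be short. If only the aptamer-trigger carries biotin, chain growth adds no label at all. This limits sensitivity, but would spoil the comparison only if the weaker sample were too close to the blank to measure.

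The sample with twice as much engrailed-2 should give about twice the blank-subtracted signal, provided colour development stays in its linear range. Raw readings will differ by less than twofold because both include background. For example, a blank of 0.10 and a lower reading of 0.30 would predict about 0.50 for the higher sample.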